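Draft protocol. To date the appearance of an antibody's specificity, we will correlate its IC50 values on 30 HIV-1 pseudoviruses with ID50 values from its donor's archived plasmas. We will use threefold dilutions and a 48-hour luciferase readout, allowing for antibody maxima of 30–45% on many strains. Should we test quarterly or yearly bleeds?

Comments. Either schedule depends on an endpoint that partial responders cannot reach. Fixed minimums erase small, real cases, much as a length requirement hides short stretches of DNA carried by mobile elements. Here, partly neutralized strains would count as resistant, so the specificity could seem absent from every bleed. An antibody can match plasma while plateauing below 50%, so settle the scoring first.

1. Fit curves with free plateaus. If several are low, use absolute IC20 throughout.
2. Check that an irrelevant antibody yields no IC20 and weak antibodies stay narrow. Raise the threshold if noise crosses it.
3. Correlate IC20 with yearly ID50 values by rank, then add quarterly bleeds where a strong negative correlation emerges.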